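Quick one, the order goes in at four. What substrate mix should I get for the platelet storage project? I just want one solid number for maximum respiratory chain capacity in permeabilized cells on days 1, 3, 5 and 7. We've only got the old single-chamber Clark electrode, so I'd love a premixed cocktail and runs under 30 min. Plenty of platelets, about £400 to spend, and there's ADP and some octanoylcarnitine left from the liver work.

Order sodium pyruvate, malate, glutamate and disodium succinate, for final concentrations of 5, 2, 10 and 10 mM. Together they feed complexes I and II. Leave the octanoylcarnitine out, because at 0.5 mM it can lower uncoupled respiration in platelets, so your maximum could read low. You also need digitonin, CCCP and antimycin A, plus cytochrome c if the money stretches. Small packs should come close to your budget, assuming you have respiration buffer such as MiR05.

Make the cocktail yourself by freezing neutralised malate, glutamate and succinate as 25-fold single-use aliquots, and add fresh pyruvate on the day. Keep CCCP separate, because too much inhibits respiration and the optimum may shift with storage.

Start with about 300 million platelets per mL at 37 °C, using more if the slope is shallow. Add cocktail, digitonin and 2 mM ADP, then CCCP in 0.5 µM steps until the rate stops rising. Finish with 2.5 µM antimycin A. The peak minus the antimycin rate, per platelet, is your number, and should take about 20 minutes. Rinse well with ethanol between runs.

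Before day 1, titrate digitonin on spare platelets with cocktail and ADP present, choosing the lowest dose that gives the full rate. Recount and use the same density each day so that dose stays valid.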